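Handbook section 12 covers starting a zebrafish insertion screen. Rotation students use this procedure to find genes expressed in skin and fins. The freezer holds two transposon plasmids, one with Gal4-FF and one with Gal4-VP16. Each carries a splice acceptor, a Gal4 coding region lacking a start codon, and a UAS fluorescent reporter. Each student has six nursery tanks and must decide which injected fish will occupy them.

1. Choose Gal4-VP16. Its overexpression toxicity has not been evident in these fusions, whereas the seemingly safer FF can yield no lines, probably because weak fusions at endogenous levels go undetected.
2. If considering FF, inject both plasmids separately at 25 pg, with and without 25 pg of transposase mRNA. Evidence covers only one backbone, so test ours.
3. Photograph at three days using identical settings, so brightness is comparable. Controls without transposase should be dark.
4. Reject FF if dimmer, because extra founders may not compensate.
5. Raise the passing vector's brightest 20–30% to favor productive founders.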